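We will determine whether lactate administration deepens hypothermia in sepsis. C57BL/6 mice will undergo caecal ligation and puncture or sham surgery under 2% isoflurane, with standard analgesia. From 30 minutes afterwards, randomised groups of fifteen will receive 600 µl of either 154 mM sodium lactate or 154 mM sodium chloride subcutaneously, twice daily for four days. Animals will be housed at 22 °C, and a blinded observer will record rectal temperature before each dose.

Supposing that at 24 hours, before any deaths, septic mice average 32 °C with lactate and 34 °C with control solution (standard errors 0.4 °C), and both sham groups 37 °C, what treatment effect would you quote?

The comparison depends on what separates the two injections besides lactate. Sodium lactate can mislead when a hypertonic dose is compared with ordinary saline, because the salt load itself can lower a mouse's temperature. Here both solutions contain 154 mM sodium, are approximately isotonic and are given in equal volumes, so sodium and fluid effects should cancel. Cooling by the injection should also cancel if both solutions are at the same temperature. Even at room temperature, 600 µl would cool a 25 g mouse by only roughly 0.4 °C, and readings are taken many hours after the preceding dose.

The anion does not cancel exactly. Saline supplies chloride and is mildly acidifying, whereas metabolised lactate generates bicarbonate. Each dose provides about 92 µmol, or roughly 3.7 mmol/kg, and only two doses precede the 24-hour reading. Sham animals cannot exclude an acid–base effect specific to sepsis, but to explain the result, this modest saline load would have to keep septic mice 2 °C warmer through its chloride alone, which is implausible. Any alkalinisation is part of the effect of administering sodium lactate, and would need separating only for a claim about mechanism.

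Housing at 22 °C promotes hypothermia in septic mice, so the size of the effect may depend on room temperature, but it does not bias a randomised comparison within that room.

The effect to quote is therefore a 2 °C lower rectal temperature at 24 hours with sodium lactate than with equimolar saline in septic mice housed at 22 °C. The standard error of the difference is √(0.4² + 0.4²), or 0.57 °C, giving a 95% confidence interval of about 0.8 to 3.2 °C lower. With no deaths, there is no survivor bias. Lactate deepened the fall relative to sham from 3 °C to 5 °C, with no apparent effect in sham animals.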